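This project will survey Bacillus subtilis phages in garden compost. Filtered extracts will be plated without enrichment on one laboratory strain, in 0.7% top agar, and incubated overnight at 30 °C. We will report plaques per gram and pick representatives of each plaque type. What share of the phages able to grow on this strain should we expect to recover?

Review: The survey sees only what can advance through a firm layer. Such a layer probably acts as an unintended filter, with slow movers failing to produce anything visible. In this case the layer is the 0.7% agar, and I suspect that it will lower the totals and hide some types, making the compost seem poorer than it is. Overlays like this can undercount a T5-like coliphage severalfold, but your share cannot be predicted from that.

Start with 0.3% ordinary agar. Agarose at that percentage is no improvement to assume, as it can halve plaque width and reduce counts. Plate one extract in 0.2%, 0.3% and 0.5% agar, in duplicate, three times. Add 0.15% agarose to the comparison, because compost may hold jumbo phages, for which it can help. Choose a reliably setting overlay where counts stop climbing, and describe the result as your best recovery, which may still be incomplete.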